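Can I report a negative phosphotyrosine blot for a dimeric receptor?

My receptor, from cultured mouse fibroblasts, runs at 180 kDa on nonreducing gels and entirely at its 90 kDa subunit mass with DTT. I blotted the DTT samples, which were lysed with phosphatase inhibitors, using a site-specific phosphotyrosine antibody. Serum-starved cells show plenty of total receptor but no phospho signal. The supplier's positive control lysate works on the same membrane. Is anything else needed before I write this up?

You can report it as it stands. A negative would be suspect if the band you probed were an oligomer that had survived SDS, since these can conceal a phosphosite while other antibodies still bind. That calls for extended incubation in reducing 2× SDS loading buffer to free the subunits. Your DTT samples already run wholly as monomers, so extra heating has nothing to release. With the receptor present and the positive control working, write that phosphorylation at this site was below the detection limit in starved cells.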